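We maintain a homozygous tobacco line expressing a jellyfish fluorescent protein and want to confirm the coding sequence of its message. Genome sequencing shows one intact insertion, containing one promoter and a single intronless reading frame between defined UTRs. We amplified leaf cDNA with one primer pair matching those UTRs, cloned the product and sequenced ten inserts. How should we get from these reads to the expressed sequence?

Each clone descends from an RNA molecule that was reverse-transcribed, amplified and sampled. Suppose two transcript types have proportions p and 1−p, and PCR multiplies them by factors A and B. The expected share of clones from the first is

f = pA / [pA + (1−p)B].

If A greatly exceeds B, a scarce transcript can supply the majority. This can happen in homozygous plants when duplicated first exons carry different 5′ UTRs. Because A and B depend on the primer, an unknown locus calls for two forward primers and genomic follow-up of disagreements.

Here, the sequenced insertion provides one reading frame with one set of UTRs, and tobacco has no native version of the gene. Thus p = 1, which gives f = 1 for any working primer. One pair is sufficient.

The remaining base differences arise mainly from copying and sequencing errors, which are usually scattered among clones. Align the ten inserts, take the majority base at each position, and inspect the traces wherever a call is unclear. Compare this consensus with the sequenced insertion and report it as the expressed coding sequence.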